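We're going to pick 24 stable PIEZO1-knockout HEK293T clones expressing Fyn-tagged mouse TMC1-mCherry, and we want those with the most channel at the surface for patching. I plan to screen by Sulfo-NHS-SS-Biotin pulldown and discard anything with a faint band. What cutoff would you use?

A band cutoff could cost you good clones. In these cells, that construct labels weakly even when it reaches the surface and carries current.

Instead, image each clone by confocal microscopy with EGFP-CAAX, beside TMC1 lacking Fyn, and calculate the Manders fraction of marker overlapping mCherry. Expect roughly half on average with Fyn and at most about 1% without, though this isn't the percentage of channel at the surface. Then blot isolated plasma membranes, where the control will also show a band. Patch the clones that clearly exceed the control in both tests.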